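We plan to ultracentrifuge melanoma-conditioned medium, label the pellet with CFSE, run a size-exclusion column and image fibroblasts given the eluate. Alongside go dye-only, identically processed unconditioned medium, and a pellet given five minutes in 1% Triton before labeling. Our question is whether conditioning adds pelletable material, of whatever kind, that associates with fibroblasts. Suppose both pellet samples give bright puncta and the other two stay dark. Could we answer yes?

Free dye is the usual objection, but your dark dye-only wells would dispose of it.

More interesting is your use of a destructive treatment, since a detectable remnant can outlast the thing destroyed. Spiders kept for years in strong ethanol still yield RNA sequences, probably because dehydration spares enough fragments. In vesicle work, brief Triton treatment can leave CFSE puncta undiminished, possibly through surviving vesicles or protein aggregates. That misleads anyone who needs the treated sample to be empty, or wants to attribute the signal to intact vesicles.

You need neither. Vesicles and aggregates both count as material of whatever kind, and your answer comes from comparing conditioned with unconditioned medium. The detergent wells could be bright or dark without changing it. So yes, run the experiment as planned, and report that conditioning adds CFSE-labeled material that associates with fibroblasts.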